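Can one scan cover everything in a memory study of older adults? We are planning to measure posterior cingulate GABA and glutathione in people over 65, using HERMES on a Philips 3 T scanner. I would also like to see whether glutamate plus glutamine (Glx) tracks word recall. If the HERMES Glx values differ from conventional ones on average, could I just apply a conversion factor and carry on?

A conversion factor only moves the scale. It cannot settle a disagreement about which participants have more Glx, and your recall analysis depends on that.

Such disagreement occurs in the anterior cingulate and thalamus of adolescents and young adults, on Siemens 3 T scanners with Osprey fitting. There, neither the HERMES sum nor the GABA difference spectrum reliably ranks people as short-echo-time PRESS does. The pattern is not established for your age group, region or vendor, and results differ between labs, so check it on your own system.

Scan participants with both methods in the same voxel. PRESS at 35 ms, with 64 averages repeated every 2 seconds, adds about two minutes plus setup and a water reference. Calculate a Spearman correlation and confidence interval for each HERMES estimate against PRESS. If one is convincingly strong, that supports using it to rank your participants, though not to give absolute values.

Since Glx is one of your actual questions, put PRESS in the protocol from the start and base the recall analysis on it.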